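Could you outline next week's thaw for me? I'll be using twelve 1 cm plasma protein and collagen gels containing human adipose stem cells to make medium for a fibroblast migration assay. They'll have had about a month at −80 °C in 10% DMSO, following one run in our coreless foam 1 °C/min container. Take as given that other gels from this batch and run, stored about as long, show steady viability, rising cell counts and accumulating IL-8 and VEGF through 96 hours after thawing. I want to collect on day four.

Gels from the same batch and freezing run already recover well through 96 hours, which covers your whole collection period. Trouble arises when people rely on a container's rating and a next-day stain, which can miss weak secretion and later cell death. You have viability, growth and secretion for this very material, so go straight to the experiment.

1. On the day, warm your collection medium and phosphate buffer, and label a well for each of the twelve gels. Use a medium that your fibroblasts also tolerate.
2. Carry the vials from the freezer on dry ice. Thaw them to 37 °C a few at a time, so that none sits for long in warm DMSO.
3. Lift each gel out gently and wash it in phosphate buffer to remove the freezing medium.
4. Place each in 2 mL of medium and note the time. Fill a few wells with the same medium and no cells, to serve as the baseline for the migration assay.
5. Incubate for 96 hours under your normal culture conditions. Leave the medium in place so that secreted factors build up, and keep the incubator humidified to limit evaporation.
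6. Collect the medium, spin out debris and transfer the supernatant to clean tubes. Handle the baseline medium identically. Pool the collections if you want one uniform stock, or keep them apart if each gel is to be a replicate.
7. Use the medium fresh, or freeze it in single-use portions at −80 °C. Label the tubes with the batch, thaw date and collection time.

Keep your present container, thaw the twelve gels on schedule, and compare fibroblast migration in conditioned and baseline medium at the same dilution.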